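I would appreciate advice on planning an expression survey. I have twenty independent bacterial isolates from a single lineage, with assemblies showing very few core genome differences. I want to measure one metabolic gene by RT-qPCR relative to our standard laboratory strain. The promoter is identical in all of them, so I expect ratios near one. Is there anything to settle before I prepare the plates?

Settle whether your laboratory strain is typical. Such strains are often chosen because they transform easily, sometimes because they lack a restriction-modification system. These systems often travel on mobile elements, so even identical promoters within a clone can be methylated differently.

For example, roughly 90% of CC17 group B Streptococcus isolates have SagCOH1II, which obstructs transformation and raises nanR transcription through methylation. The laboratory strain BM110 lacks it, so most of its relatives read high against it.

I would proceed in this order.

1. List the restriction-modification genes in your reference and across the lineage, checking that coding sequences are intact. This matters most, because an unusual calibrator shifts every ratio you report. If reference and isolates share the same active systems, you can dismiss this particular bias.
2. Classify your twenty isolates from their assemblies, using PCR for doubtful cases. Digest genomic DNA with an enzyme that the methylation blocks. Carrier DNA should survive, and noncarrier DNA should be cut.
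3. Search just upstream of your gene for the recognition motif. Methylation-aware sequencing can show whether the site is modified.
4. Base your prediction on carriage. Expected carriers equal n × p, so a prevalence of 0.9 would give about eighteen of your twenty.
5. Run a cDNA dilution series on one carrier and one noncarrier, then choose dilutions that keep both in range. At full efficiency, an F-fold increase lowers Cq by log2(F), so a doubling means one cycle.
6. Put those two controls in each run. Compare normalized expression by carrier status, with isolates as replicates. Noncarriers should group with a noncarrying reference, and if they do not, look for another cause.

A motif alone does not establish an effect. Methylation can raise or lower transcription and often does neither, so let your measurements decide.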